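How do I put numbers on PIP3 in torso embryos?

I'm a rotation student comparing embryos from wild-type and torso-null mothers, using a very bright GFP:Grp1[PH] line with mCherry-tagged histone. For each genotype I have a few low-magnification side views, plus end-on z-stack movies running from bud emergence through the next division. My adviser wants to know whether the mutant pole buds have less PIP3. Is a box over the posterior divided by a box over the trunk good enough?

No, those boxes could give you the opposite of the right answer. A highly expressed Grp1 probe can light up both ends of a Torso-deficient embryo, sometimes over a wider area than normal. It might be attaching to other phosphoinositides, though that hasn't been established.

Use the end-on movies, and start with the clock. Find cycle 10 metaphase in the mCherry channel and take everything from five minutes beforehand. Commit now to testing at metaphase. Expect the mutant drop there, whereas two and a half minutes earlier the genotypes may overlap.

Next, outline individual buds and their nuclei in 3D. Shrink and expand each bud mask so that the gap covers the visible rim. Your cytoplasm is the shrunken mask minus the nucleus. Your membrane is the gap, counting only pixels brighter than 1.05 times the average cytoplasm around the nucleus. Calculate mean membrane divided by mean cytoplasm from unprocessed values. Average by embryo, graph every frame, and apply Mann–Whitney to the embryos' metaphase values.

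This comes from limited work with one sensor, so treat the ratios as relative. Try neighboring cutoffs too, since selecting bright pixels can shrink differences.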